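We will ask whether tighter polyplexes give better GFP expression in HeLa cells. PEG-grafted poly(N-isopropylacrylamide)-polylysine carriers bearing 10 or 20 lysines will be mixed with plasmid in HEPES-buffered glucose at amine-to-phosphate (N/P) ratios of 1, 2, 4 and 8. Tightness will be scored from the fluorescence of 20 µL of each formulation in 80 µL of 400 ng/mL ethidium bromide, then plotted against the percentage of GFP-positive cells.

The fluorescence plate will include each carrier with dye and without DNA at all four concentrations, as well as dye alone and free plasmid with dye. These carriers can take about a quarter off the dye's own signal. Should that loss persist in polyplex wells, a common blank would make formulations appear tighter than they are and could distort the relationship with GFP.

We will compare each carrier-induced shift with the net free-plasmid signal and with that formulation's residual signal. The second comparison matters especially, since tight formulations will be ranked on small remainders. The matched score will be (polyplex − corresponding carrier blank)/(free plasmid − dye alone).

Is this score certain to be closer to the truth? No. It is usable, but its advantage in accuracy has yet to be demonstrated. If only unbound carrier dims the dye, it would make low-N/P formulations look too loose.

We will retain the common blank only if the shifts are negligible in both comparisons. Otherwise, the matched scores will go into the GFP analysis.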